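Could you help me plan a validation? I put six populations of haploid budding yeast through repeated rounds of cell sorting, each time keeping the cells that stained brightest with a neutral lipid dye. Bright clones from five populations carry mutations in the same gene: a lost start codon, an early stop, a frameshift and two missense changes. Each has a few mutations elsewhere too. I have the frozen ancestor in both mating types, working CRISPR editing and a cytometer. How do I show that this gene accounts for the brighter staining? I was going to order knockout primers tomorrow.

Order repair templates for the mutations you found. If you can afford only one set of strains, make it the exact evolved alleles in the ancestor.

Your list looks like loss of function, but a lost start or early stop may leave some residual or altered activity. Removing the whole gene could then give normal or even dimmer cells, and you would abandon the right candidate. Deletions often do mimic such alleles. The evidence for reversals is narrow and gives no frequency, so check your own case as follows.

1. Choose several alleles, including a missense change and an apparent null such as the lost start.
2. Introduce each nucleotide change at the native locus, preserving all other coding and regulatory sequence, and confirm it by sequencing. If you use a marker, give the wild-type control the same insertion.
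3. Run the ancestor, each reconstruction and its evolved clone in one cytometer session, with replicate cultures and unstained controls. Add a deletion as a comparator if convenient. Use the medium, growth phase, dye and gates used for sorting. A lipid pathway reporter cannot substitute, because a deletion can match an allele on a reporter and still oppose it under selection.
4. Call an allele sufficient if its reconstruction matches the evolved clone. Call it equivalent to a deletion only if those two also match in this assay. A dim deletion does not exclude the gene.
5. Backcross each evolved clone and stain cultures grown from the spores. Two bright spores per tetrad indicate one locus. Sequence separate bright and normal pools of about twenty spore clones each. A causal or tightly linked variant should approach 100% and 0% of reads respectively, while unlinked passengers stay near 50%.
6. Score the heterozygous diploid against an ancestral diploid, remembering that a recessive allele may still retain function.

If a reconstruction is dimmer than its evolved clone, use the cross to find the other contributing mutations.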